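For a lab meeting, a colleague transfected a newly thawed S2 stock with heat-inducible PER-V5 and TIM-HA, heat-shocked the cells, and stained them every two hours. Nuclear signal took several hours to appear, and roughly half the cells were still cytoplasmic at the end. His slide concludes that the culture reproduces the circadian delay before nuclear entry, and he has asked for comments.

This conclusion could mistake a transport shortage for a clock. Some S2 sublines appear low in importin α1, which brings TIM and its passenger PER into the nucleus, whereas its supply does not seem to limit period in flies. He should repeat the course with co-transfected full-length importin α1 alongside empty vector, adding samples at zero, one and three hours. If entry comes sooner or reaches more cells, he should report that import capacity is limiting. Until then, the slide should say that the lag may reflect low importin α1 and drop the circadian claim.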